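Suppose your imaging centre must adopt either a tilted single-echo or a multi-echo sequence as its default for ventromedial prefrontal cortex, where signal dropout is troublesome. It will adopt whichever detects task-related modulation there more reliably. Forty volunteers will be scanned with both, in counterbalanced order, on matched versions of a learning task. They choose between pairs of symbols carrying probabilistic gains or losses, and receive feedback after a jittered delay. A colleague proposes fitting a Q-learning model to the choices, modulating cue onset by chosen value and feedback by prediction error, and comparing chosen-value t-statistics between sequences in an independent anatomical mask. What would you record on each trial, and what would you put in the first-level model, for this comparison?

The centre needs to know which sequence better detects a task-driven signal in this region. Each volunteer provides both measurements, on matched tasks in counterbalanced order, so most psychological ambiguities will apply equally to both sides.

A chosen-value t-statistic rises with any signal fluctuation that follows the regressor, relative to the noise. Valuable choices are often quicker, and ventromedial prefrontal cortex tends to deactivate during longer, harder decisions. Some apparent value signal may therefore reflect decision time, or simply gain versus loss pairs. That would matter for a claim about value coding. Here it is still a task-related blood oxygenation change in the right tissue, and adding competing regressors would remove useful signal from both sequences.

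Feedback could also leak into the cue estimate, since prediction error contains chosen value with a negative sign. The jittered delay and a separate feedback modulator should handle that adequately.

Head movement is different, because near the sinuses it changes the signal without any neural cause, and the sequences may respond to it unequally. Motion regressors should absorb much of it. Different repetition times could also distort t-statistics, but equal scan durations and proper modelling of autocorrelation address that. Finally, software often discards dim voxels, which could quietly excuse a sequence for its worst dropout.

I would adopt your colleague's model. On each trial, record the symbols and their positions, the choice, the outcome, and the cue, response and feedback times. Fit one set of learning parameters per volunteer across both sessions. Model cue onset with mean-centred chosen value and feedback with mean-centred prediction error, adding missed trials and six motion parameters, and leave reaction time out. Then compare mean chosen-value t-statistics within volunteers. My one extra precaution is to disable intensity masking so that both sequences are scored on identical anatomical voxels. I am fairly confident this gives a fair comparison, although a small difference could remain unresolved with forty people.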